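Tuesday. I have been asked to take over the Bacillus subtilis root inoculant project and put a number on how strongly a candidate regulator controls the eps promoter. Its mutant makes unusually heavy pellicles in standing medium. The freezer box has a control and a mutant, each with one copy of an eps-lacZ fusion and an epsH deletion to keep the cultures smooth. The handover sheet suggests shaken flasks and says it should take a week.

My first thought is that epsH drops out because both strains lack it. But that assumes the regulator behaves identically with and without polysaccharide synthesis. A blocked pathway can make a regulator look like a twofold repressor when it does almost nothing in normal cells. I know of that only in Vibrio, without a mechanism, so I need to check here.

So I need two more strains, the wild type and the regulator mutant with the same fusion and a complete eps operon. They will supply my number. I will also abandon the shaking, since the phenotype appears in standing medium, and grow all four there together.

The pellicles will be awkward. I will collect them with the liquid, disperse everything and read OD600 on what I assay. Leftover clumps would understate biomass and inflate activity, so I will save samples for protein.

I will report the intact mutant/control ratio, its interval and the absolute difference. The freezer pair answers another question, whether the mutations interact, which I will test by two-way ANOVA on log activity.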